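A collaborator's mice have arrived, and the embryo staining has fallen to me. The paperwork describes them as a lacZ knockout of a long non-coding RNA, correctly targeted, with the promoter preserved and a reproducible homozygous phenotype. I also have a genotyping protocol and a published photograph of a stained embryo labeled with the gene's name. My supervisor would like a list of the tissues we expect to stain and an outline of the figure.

A staining pattern belongs to a particular allele, and two alleles of one gene can share a phenotype while differing completely as reporters. Hotair reports properly when replaced from exon 2, yet fails when almost wholly replaced from exon 1. So nothing in my paperwork justifies copying a tissue list from that photograph.

My first task is to map our breakpoints and find out exactly which construct was photographed. If ours is a validated reporter, I can predict its recorded pattern, wherever it starts. If it matches a failed design, I should predict little or no specific stain. If it has no record, I will call it unvalidated. One locus gives me no failure rate, and plenty of exon 1 replacements stain.

The figure can wait for a pilot of roughly five heterozygotes around day 12.5, stained for up to 24 hours with wild-type siblings and a dependable lacZ strain. "Nothing specific" will be an allowed score.

Should only the positive control stain, wild-type RNA at that stage will guide me. If it is absent, I will try other ages. If it is present, I will suspect the allele and map by in situ hybridization.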